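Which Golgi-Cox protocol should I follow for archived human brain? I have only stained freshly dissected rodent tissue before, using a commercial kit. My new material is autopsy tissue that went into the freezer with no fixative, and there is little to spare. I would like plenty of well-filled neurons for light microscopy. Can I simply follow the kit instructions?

The usual approach is to incubate at room temperature or 37 °C so that the reagents diffuse quickly, but that same warmth makes previously frozen, unfixed brain autolyse. Cells probably disintegrate before the stain arrives. On the bench, expect perhaps a quarter of the neurons you could get near 0 °C, and fewer spines.

You can keep your kit, or mix 1% each of mercuric chloride, potassium dichromate and potassium chromate. What counts is staying cold throughout. Cool the solution first, let the sample thaw just enough to slice at 3 mm, and drop it in. Leave the sealed container in ice water, away from light, for 30 days. Swap in chilled solution on days 1, 8, 15, 22 and 28, then allow three days in 30% sucrose before cutting.

Don't stop at two weeks just because cell bodies look plentiful, as finer structures need longer. Even then, you give up some distal dendrite length. Support for this comes from a small amount of mostly cerebellar material, so examine an offcut before committing everything.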